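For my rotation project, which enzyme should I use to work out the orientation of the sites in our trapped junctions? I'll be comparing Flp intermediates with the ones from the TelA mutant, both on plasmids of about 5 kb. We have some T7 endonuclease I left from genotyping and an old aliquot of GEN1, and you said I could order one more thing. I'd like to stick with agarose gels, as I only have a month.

Use T7 endonuclease I. It should cut both junctions, and the orientation comes from fragment sizes. However, junctions from hyperactive TelA mutants give mostly single arms, which carry no orientation information. An old GEN1 aliquot is only worth using as a cross-check. I'd spend the order on SYBR Gold, or on fresh T7 endo I if you already have a sensitive stain.

Assuming one site per plasmid:

1. Treat the reactions with SDS and proteinase K, clean up, and cut once about 1.5 kb from the site, giving arms of 1.5 and 3.5 kb.
2. Gel-purify the slow band without heating, since branch migration can pull junctions apart.
3. Titrate 0.03 to 1 unit on 10 to 20 ng for ten minutes at 37 °C. Include mock and linear plasmid controls, and stop with 20 mM EDTA.
4. Run on 0.8% agarose and stain afterwards.

Antiparallel pairing gives only 5 kb two-arm products. Parallel pairing joins like arms, giving 5 kb in one cleavage direction and 3 plus 7 kb in the other. Strong 1.5 and 3.5 kb bands suggest overdigestion for Flp, but may persist in gentle digests for TelA. Try less enzyme, a time course or GEN1. Making the palindrome's centre asymmetric does not reliably restore two-arm products.

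I'd expect mostly antiparallel for Flp, because the FRT spacer is asymmetric, and a mixture for TelA's palindrome. This tells you which arms are joined, rather than their shape within the protein complex. Start with TelA to learn early whether its orientation is readable, and confirm any 3 and 7 kb pair using a different restriction site.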